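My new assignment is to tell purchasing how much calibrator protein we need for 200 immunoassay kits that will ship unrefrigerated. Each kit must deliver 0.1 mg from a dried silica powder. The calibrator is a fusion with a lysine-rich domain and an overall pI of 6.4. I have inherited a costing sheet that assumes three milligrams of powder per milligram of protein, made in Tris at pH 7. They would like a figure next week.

That overall pI of 6.4 puts the whole estimate in doubt. Despite the lysine-rich domain, Tris could leave me with practically no powder, and magnesium might merely give me protein-poor solid.

I will plan around plain 50 mM glycine at pH 7.4, tracking the pH throughout. It can retain nearly all the protein, but it is not widely tested. I will therefore compare both buffers at 1 mL, counting protein lost to supernatant and wash. The kits need 20 mg, so my order will be that amount divided by the fraction I actually recover after filtration and release.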